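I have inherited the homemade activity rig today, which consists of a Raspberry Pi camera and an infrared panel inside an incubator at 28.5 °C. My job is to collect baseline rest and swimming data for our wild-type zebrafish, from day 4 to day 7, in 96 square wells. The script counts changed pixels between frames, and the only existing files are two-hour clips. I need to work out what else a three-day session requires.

Warm, open wells lose water over days while their salt stays behind. Daily refills would just give me repeated salinity swings, a suspected but unconfirmed reason for weaker behavior.

I will therefore fill the wells completely, dry their edges, and keep optical adhesive film on for the whole session. My instinct says the fish need open air, but larvae this young tolerate being sealed in. Bubbles could register as changed pixels, so I will load extras and exclude affected wells. On this unfamiliar rig, I will first confirm that daytime swimming stays strong through day 7.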